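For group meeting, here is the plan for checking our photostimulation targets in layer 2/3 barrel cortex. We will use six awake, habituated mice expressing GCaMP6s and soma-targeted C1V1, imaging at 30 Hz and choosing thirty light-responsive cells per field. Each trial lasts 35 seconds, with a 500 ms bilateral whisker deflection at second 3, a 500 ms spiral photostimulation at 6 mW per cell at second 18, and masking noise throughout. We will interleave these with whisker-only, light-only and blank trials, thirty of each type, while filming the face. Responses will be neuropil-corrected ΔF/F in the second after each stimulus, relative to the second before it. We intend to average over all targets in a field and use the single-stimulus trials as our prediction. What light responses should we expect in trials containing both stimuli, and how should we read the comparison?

The whisker deflection ends 14.5 seconds before the light arrives, so we need to ask what could last that long. GCaMP6s decays over a second or two, leaving essentially nothing in our baseline at second 17, and the inhibition and synaptic depression from a brief deflection should also have recovered. Nearly twenty seconds then pass before the next trial's deflection, so carryover in that direction looks equally unlikely.

The deflection could also startle the mouse or set off whisking, and arousal can outlast the sensory response. In habituated animals it should usually settle within our gap, and the face video will show whether it has. Could the deflection become a cue for the light? With four equally frequent trial types, light follows half the time whether or not the whiskers moved, so it predicts nothing.

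Our imaging beam can weakly excite C1V1, and repeated spirals may desensitize it, but interleaving spreads both effects evenly across conditions. The stimulation beam can excite GCaMP directly and contaminate the first half of our response window. That risks inflating absolute amplitudes, as does choosing responsive cells, but it should do so equally in combined and light-only trials. Scanner sounds are likewise matched, as well as masked. Averaging thirty targets could hide opposing changes in individual cells, although we have little reason to expect such changes at this delay.

We should therefore expect, with fair confidence, light responses in combined trials to match light-only responses, with the whisker-only trials contributing nothing beyond blank at second 18. We can run the plan as written, comparing within fields and treating the six mice as our replicates. Agreement will mean that our targets respond reproducibly fifteen seconds after a sensory stimulus. It will not tell us whether sensory and optogenetic inputs sum linearly, because the two never overlap.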